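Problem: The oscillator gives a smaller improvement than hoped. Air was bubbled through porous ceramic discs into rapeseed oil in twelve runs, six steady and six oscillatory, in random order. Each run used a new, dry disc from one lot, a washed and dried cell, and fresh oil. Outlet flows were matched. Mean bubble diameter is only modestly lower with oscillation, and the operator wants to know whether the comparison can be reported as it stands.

Analyze it as an ordinary randomized experiment.

Mixing the order can hide part of an oscillator's effect when the same diffuser serves both modes in a viscous liquid that wets it. Reverse pulses are thought to draw liquid into the pores, so that subsequent steady flow makes undersized bubbles for half an hour or perhaps until drying. In that arrangement, all steady measurements have to come first.

Here, every run began with a new, dry disc, a dry cell and fresh oil. No disc used for a steady run had ever been exposed to oscillation, so there was nothing to inherit. Random order was the right choice, because it keeps changes in room temperature or gas supply from lining up with one mode.

Proceed as follows.

1. Confirm that all runs used the same sizing rules and a valid image calibration, and that the analyzed frames were taken after bubble size had settled.
2. Review the logged oil temperatures, fill depths and outlet flows. Exclude a run only for a documented fault.
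3. Calculate one number-mean diameter per run by adding the bubble diameters and dividing by the count. The sample size is six per mode, however many bubbles were measured.
4. Plot the twelve means in run order, marked by mode, to look for drift or an unusual disc.
5. Average all six steady means to obtain S, and all six oscillatory means to obtain O. The fractional reduction is 1 − O/S.
6. Calculate a Welch 95% confidence interval for S − O from the run means. This includes variation between discs.
7. Report the reduction, the interval and both size distributions, along with the operating conditions.

There is no reason to discard steady runs that followed oscillatory ones or to add a waiting period. The modest reduction is your best estimate at these settings. If the interval is too wide to be useful, plan a larger randomized series.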